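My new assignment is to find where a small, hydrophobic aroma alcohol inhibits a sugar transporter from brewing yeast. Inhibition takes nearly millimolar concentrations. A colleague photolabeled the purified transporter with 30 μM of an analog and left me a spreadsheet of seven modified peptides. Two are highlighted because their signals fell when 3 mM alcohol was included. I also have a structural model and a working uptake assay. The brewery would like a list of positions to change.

I am tempted to use just the highlighted rows, but such a weak binder may fail to displace a tighter probe, or may fit alongside it. Those two rows gain priority, and the other five stay unresolved. There is little evidence on how often real sites resist protection, so I need my own checks.

I will label at 3, 10, 30 and 100 μM and calculate modified area over total area for each peptide. An early plateau matters more than a large signal, while a straight line sends a site to the bottom. I will also replicate the competition with as little probe as I can quantify.

Any site that labels reproducibly at low concentration but stays unprotected goes in my second tier. I will advance it if the model or uptake data support a pocket there.

To pick positions, I will dock both compounds in the inhibited conformation, allowing 5–11 Å, or one or two helical turns, from each adduct. Then I will assay pocket-lining mutants with and without alcohol. Lingering inhibition will mean another look at that second tier.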